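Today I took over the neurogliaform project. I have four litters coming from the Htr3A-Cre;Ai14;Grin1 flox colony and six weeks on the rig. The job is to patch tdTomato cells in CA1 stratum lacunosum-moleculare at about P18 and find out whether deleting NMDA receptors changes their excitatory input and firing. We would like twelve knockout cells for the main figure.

What will count as a knockout? Red alone won't do. I should expect roughly a quarter of red cells to be null and half to have NMDA/AMPA ratios above 1, so pooling could halve my effect. P18 will be no cleaner than P8, and the near-total loss with Nkx2.1-Cre doesn't transfer to this driver.

Twelve nulls therefore means about 48 recordings, or 24 if reduced function is enough. The evidence is slim, so I'll revise after my first litter.

In voltage clamp, I'll block GABA receptors, take the AMPA peak at −70 mV, block AMPA receptors, and take the NMDA peak at +50 mV without touching the stimulus. I'll check raw amplitudes and confirm some with AP5. The lowest matched control ratio becomes my cutoff, and I'll plot outcomes against ratio.

Escapers and unlabeled neurogliaform neighbors give me within-slice controls. If only low-ratio cells change, the effect is probably cell autonomous.

For current clamp, I'll validate spontaneous event rates above the control maximum, around 4 Hz, as a proxy. I can't then test event rate in those cells.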